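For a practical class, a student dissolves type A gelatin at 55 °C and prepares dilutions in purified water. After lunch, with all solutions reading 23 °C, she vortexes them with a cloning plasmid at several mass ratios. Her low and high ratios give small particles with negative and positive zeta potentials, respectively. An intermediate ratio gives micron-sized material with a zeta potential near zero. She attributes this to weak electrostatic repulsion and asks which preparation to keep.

**Question 1. When would heating be to blame for large particles, and is it here?**

Heating causes trouble when plasmid is added while the gelatin remains near 55 °C, which makes the complexes larger and more varied in size. Her solutions were at 23 °C when combined, so that cause is absent. Nor does she need to start again at 37 °C, whose advantage over room temperature is not firmly established.

**Question 2. Is her explanation sound?**

Yes, the ordinary reading fits. Positively charged gelatin progressively offsets the negative charge of DNA as the ratio rises. Where the charges balance, little repulsion remains and the complexes stick together. Her large material appears at exactly that point, with small particles on both sides.

**Question 3. How should she proceed?**

She should discard the aggregated sample and keep whichever measured preparation best combines small diameter with low polydispersity. An untested ratio between the good ones could land on neutrality, so she should use one she actually made. She can write up her interpretation as it stands.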